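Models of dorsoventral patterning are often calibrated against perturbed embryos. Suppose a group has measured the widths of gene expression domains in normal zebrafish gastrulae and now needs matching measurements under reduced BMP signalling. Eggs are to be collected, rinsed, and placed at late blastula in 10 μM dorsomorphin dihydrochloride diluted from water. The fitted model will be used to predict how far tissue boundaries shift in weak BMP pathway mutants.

The calibration embryos should be dechorionated before treatment. With chorions on, this dose reportedly produces much less than its usual moderate dorsalization, so the fit could make boundaries seem insensitive to BMP. At about 3 hours, expose treated and control embryos to 0.5 mg/mL pronase until the first chorions give way. Wash three times in E3, keep them submerged on agarose, and dose at sphere to dome. Support is limited to one laboratory's qualitative observation, which can be checked by giving drug or water to intact and dechorionated halves of a clutch.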